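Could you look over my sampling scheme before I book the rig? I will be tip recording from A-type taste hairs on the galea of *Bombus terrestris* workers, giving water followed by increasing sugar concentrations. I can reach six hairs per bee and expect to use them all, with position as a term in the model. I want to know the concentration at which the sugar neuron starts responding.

Record only hairs 1–3, counting from the tip, in every bee. Hairs 4–6 fire more to plain water, and those spikes cannot be sorted from the sugar neuron's. Solutes suppress that firing, so the background shrinks as concentration rises. A position term or blank subtraction assumes it stays constant, which understates the sugar response and can raise your threshold.

Evidence for this pattern is limited, so first confirm it with water on all six positions. Then fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`, treating concentration as a factor, and find the lowest step significantly exceeding water after multiplicity correction.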